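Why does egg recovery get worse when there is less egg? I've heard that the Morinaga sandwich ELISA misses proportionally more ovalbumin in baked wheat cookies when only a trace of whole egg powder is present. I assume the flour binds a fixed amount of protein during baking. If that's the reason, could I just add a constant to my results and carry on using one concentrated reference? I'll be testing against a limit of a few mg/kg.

The drop is real, but its cause is unknown. Binding to flour is a guess, so it can't justify adding a constant.

Expect to recover about four fifths of the ovalbumin at roughly 60–110 mg/kg, and a little over a third at a few mg/kg. A factor from a concentrated reference therefore gives you about half the true trace content, even when recipe and bake are identical. At your limit, that can release cookies that should fail. You can deal with it without knowing the mechanism, by calibrating where you make the decision.

1. Put on hold any product that would fail at a plausible low recovery. Anything whose raw reading already exceeds the limit can be rejected now.

2. Using the product's own recipe, prepare a blank and references below, at and above the limit. The egg must go in before baking, and a diluted premix of the powder is one way to dose such small amounts.

3. Bake them as you bake the product, then weigh them. Each true concentration is the ovalbumin added divided by the finished mass, which allows for baking loss.

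4. Extract and assay the references alongside your samples.

5. To estimate content, start by trying interpolation between neighbouring references. If a sample reads y, between readings y1 and y2 from references containing c1 and c2, the estimate is c1 + (y − y1)(c2 − c1)/(y2 − y1). Test its accuracy on a separately prepared reference at the limit, and don't extend it below your lowest level.

6. Make the release decision by comparing each sample's reading with that of the reference baked at the limit. Release the product when it reads lower by more than the measurement uncertainty, and otherwise withhold it.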